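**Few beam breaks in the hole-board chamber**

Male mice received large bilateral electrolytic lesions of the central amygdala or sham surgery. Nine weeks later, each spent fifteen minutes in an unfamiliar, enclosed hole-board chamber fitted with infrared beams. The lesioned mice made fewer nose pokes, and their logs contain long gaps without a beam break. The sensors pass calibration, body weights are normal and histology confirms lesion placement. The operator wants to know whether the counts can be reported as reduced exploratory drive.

Repeat the session in lesioned and sham mice with synchronized video and EEG, starting before you lift each mouse from its cage. The central amygdala is mostly GABAergic, so even a nonselective lesion removes inhibition from the posterior basolateral amygdala and may cause epilepsy within one to two months. Unfamiliar surroundings appear to provoke the seizures. Beams register the same gap for a disinterested mouse, a motionless seizure and postictal suppression.

Use frontal and parietal skull screws with a cerebellar reference, sample at 1 kHz, and include several home-cage days. With thresholds set from baseline and sham traces, inspect each gap for spikes or high-amplitude discharges followed by flattening. Report how many mice seized. Then calculate pokes per minute with and without the time from seizure onset to EEG recovery.

A remaining deficit could still reflect chronic epilepsy, and a brief clean recording can miss sporadic or deep events. The evidence comes from genetically targeted ablation, so your recordings must establish whether electrolytic lesions behave similarly. Meanwhile, report a lesion effect with seizures as a possible cause.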